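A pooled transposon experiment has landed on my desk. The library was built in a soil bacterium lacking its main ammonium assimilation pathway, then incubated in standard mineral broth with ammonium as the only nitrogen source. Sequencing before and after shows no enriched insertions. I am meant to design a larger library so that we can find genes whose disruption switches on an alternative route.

What catches my eye is that the broth had just one ammonium concentration, chosen for wild-type cells. An insertion could switch on an inefficient bypass and still gain no reads, because that route needs several times more ammonium to support growth. A larger library would face the same obstacle.

I will first split the existing pool among flasks ranging from standard ammonium to the wild type's tolerance limit, then sequence whichever grow and compare them with the input. If none grows, that finding applies only to this range, and I can reconsider library size.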